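A virologist would naturally assume that cytomegalovirus bound to chilled cells has attached properly. Yet an inhibitor can spare binding on ice while reducing the particles retained at body temperature, possibly because the cold assay sees only initial tethering.

Similarly, cholesterol can carry hormone-deficient fly larvae through one moult, probably using residual enzyme activity. That looks like rescue, although the larvae then stall. Each assay stops at an easy milestone.

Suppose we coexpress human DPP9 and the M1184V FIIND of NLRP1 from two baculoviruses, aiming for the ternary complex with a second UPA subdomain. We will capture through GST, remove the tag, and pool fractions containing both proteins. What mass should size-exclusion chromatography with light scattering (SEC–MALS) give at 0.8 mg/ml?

The pooling rule rewards any contact, and a first contact can form normally even when the step that secures it fails.

| System | Early sign | Harder requirement |
|---|---|---|
| Virus | Cold binding | Retention when warm |
| Larva | One moult | Continued development |
| NLRP1 | Coelution | Free UPA in DPP9's active site |

The fractions may therefore overstate assembly. Why is particular to this protein: autocleavage leaves FIIND's halves tightly joined, so little UPA escapes. The remaining binary interaction, with a Kd of 2–4 µM, comes apart on the column.

**Prediction:** Expect mainly DPP9 dimer at 190–200 kDa and a small FIIND peak. Published experience is mixed, so measure it.

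**Action:** Make a parallel batch with a third virus encoding SUMO joined directly to UPA at residue 1213. Fit the parts of its double peak separately. The leading part should be 250–265 kDa, consistent with one FIIND and one UPA per dimer.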